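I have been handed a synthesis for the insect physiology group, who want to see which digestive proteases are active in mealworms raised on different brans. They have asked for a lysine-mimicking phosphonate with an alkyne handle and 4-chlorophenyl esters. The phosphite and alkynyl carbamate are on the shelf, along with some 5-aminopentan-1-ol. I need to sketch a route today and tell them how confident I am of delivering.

My instinct is to put Boc on that amino alcohol, but the resulting aldehyde would cyclise. A second Boc would only buy me a condensation of 5% or worse, perhaps because the Lewis acid takes it off again. I will carry the nitrogen as an azide, where roughly 60–70% is plausible.

That means heating 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours, extracting into ether, and washing out inorganic azide before any dichloromethane, acid or copper. Given the explosion risk, I will stay small, use a shield and distil nothing. Four hours of Dess-Martin oxidation gives 5-azidopentanal.

I cannot promise that yield, because the chlorophenyl ester is an extrapolation. I will screen small 16-hour condensations at room temperature, trying copper(II) triflate in dichloromethane or THF and boron trifluoride etherate in acetonitrile, without added reductants.

I must also pilot the reduction, which takes about 72 hours with polymer-supported triphenylphosphine in THF and needs water. Once spectra show the azide gone and the alkyne and both esters intact, I can quote a quantity.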